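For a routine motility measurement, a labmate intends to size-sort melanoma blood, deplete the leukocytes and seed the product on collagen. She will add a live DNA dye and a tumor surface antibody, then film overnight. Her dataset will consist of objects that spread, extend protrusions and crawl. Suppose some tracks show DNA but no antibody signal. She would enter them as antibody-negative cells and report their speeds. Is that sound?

Yes. A DNA signal misleads when it is the only evidence that an event is a cell. In size-sorted, leukocyte-depleted melanoma blood, roughly half of the nucleated background stains as bare nuclei, which a count based on DNA alone includes. Her objects, however, spread and crawl, and that takes living cytoplasm. A free nucleus cannot produce such a track, whether it arrived in the blood or was released during processing. She should enter the tracks as antibody-negative cells and calculate their speeds as planned.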